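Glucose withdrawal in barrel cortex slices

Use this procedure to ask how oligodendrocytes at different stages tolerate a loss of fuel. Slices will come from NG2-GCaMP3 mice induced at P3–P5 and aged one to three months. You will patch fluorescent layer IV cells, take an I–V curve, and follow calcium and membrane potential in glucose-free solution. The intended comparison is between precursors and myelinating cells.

1. Note that each cell was chosen by live fluorescence. In one or more lines of this type, linear, CC1+/NG2− cells chosen that way lack myelin basic protein (MBP) at both one and three months, so the usual criteria would misassign their responses.
2. Include 5 mM biocytin in the pipette, because staging happens after recording.
3. Fix, then leave overnight in 1% Triton X-100 and 10% goat serum to help antibodies penetrate.
4. Give anti-MBP (1:100) four nights in the same mixture. Stain for CC1 and NG2 as well, to distinguish precursors.
5. After washing, give secondaries and fluorescent streptavidin two days at 4 °C. Image at 0.3 µm confocal intervals to follow fine processes into sheaths.
6. Check that myelin is stained at the cell's depth, since poor penetration can mimic a negative. Stage some cells kept in normal glucose too, since deprivation may damage processes.
7. Enter a cell as myelinating only if it has MBP+ sheaths. Enter the other linear, CC1+/NG2− cells as putative differentiating oligodendrocytes, and compare them with precursors under that name.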